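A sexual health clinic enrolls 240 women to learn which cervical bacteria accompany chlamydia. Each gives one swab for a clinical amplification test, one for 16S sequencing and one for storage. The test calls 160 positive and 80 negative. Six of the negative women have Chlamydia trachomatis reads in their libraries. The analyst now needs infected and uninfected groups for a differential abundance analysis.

Each swab samples separately, so even an excellent detection limit permits misses. With prevalence p, clinical sensitivity Se and specificity Sp, infected negatives make up p(1−Se) of participants and true negatives make up (1−p)Sp. The infected share of negatives is therefore p(1−Se)/[p(1−Se)+(1−p)Sp].

Assuming 95% sensitivity and near-perfect specificity gives about seven women here, enough to explain all six. Keep their reads, run replicate chlamydial qPCR on separately extracted stored swabs, and reclassify those confirmed. Direct evidence is limited, so check that blanks and women negative by both methods do not amplify similarly.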